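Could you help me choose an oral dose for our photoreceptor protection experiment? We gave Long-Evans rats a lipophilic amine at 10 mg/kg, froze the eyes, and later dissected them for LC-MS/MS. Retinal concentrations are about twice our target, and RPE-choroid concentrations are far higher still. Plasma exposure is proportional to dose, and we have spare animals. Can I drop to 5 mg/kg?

Most people would halve the dose, but your margin may be pigment stuck to thawed retina. Lipophilic amines often bind melanin. Measured/true = 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. At R = 100, 1% contamination explains your entire surplus.

Remeasure in briefly fixed eyes, whose layers separate more cleanly. After euthanasia, draw aqueous and vitreous before enucleating. Fix each globe in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Remove the anterior tissues and lens, quarter the cup, clear the vitreous, and lift off the retina, discarding heavily pigmented pieces. Confirm separation histologically, and extract with a solvent tested on melanin-bound drug.

Drug loss is usually small in pigmented eyes, but the evidence is thin. In a few rats, fix one eye and dissect the other fresh, keeping retina, RPE-choroid and sclera together. Recovery is 100 × fixed/fresh concentration, although this cannot reveal movement between layers. If recovery holds, scale your dose from the new retinal value.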